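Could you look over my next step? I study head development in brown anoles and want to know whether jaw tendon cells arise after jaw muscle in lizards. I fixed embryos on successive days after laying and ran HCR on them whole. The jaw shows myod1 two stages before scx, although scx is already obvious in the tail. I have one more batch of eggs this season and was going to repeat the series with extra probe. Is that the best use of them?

Spend those eggs on fresh-frozen sections. An intact, fixed face can look empty while expressing a transcript weakly, so your two-stage interval might come from the preparation. It could survive a repeat with extra probe and still be false. The tail only tells you that the probes work in tail.

Stage the embryos by anatomy, prioritizing ages whose jaws lacked scx. Put each head into OCT unfixed and freeze it on dry ice. Cut the entire jaw at 12–20 µm, fix the slides in cold 4% paraformaldehyde for about 15 minutes, take them through graded ethanol, and rinse. Run HCR for both genes, starting at 4–16 nM probe, and hold your confocal settings steady.

Accept signal that exceeds no-probe controls in neighboring sections from several animals. Continue to younger embryos until it disappears, or write "at or before" if you run out of stages. Should both genes emerge together, you cannot rank them.

I am extrapolating from limited mouse evidence, so compare the sections with your existing series to see whether anoles behave similarly.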